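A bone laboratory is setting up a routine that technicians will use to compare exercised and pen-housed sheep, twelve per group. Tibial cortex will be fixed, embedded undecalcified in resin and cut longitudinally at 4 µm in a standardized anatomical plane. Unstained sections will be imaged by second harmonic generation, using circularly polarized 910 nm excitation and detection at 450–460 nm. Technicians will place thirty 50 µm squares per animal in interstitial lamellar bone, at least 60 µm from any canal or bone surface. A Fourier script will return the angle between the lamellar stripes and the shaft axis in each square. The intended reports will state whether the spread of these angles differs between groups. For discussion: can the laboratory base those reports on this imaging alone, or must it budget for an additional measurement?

Your reports concern the angle of lamellar stripes, so I would start with whether anything else could set that angle in the image. Linear polarization would favour collagen lying in certain directions, but circular polarization removes that preference within the section plane. Fibrils pointing out of the plane still look dimmer, which helps create the lamellar contrast. That would complicate a claim about collagen amount or fibril direction, but your script measures the direction of the layers themselves. The detection band brackets the expected 455 nm harmonic, and its narrowness should leave little fluorescence from resin or fixative.

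Could the exercised bone differ in some other way that mimics a change in spread? It might have more remodelling, and so more lamellae curving around canals, but you sample interstitial bone at least 60 µm from canals and surfaces. It might differ in mineralization or brightness, but neither rotates a resolved stripe. Harder bone could cut differently, and a Fourier script can respond to knife marks. Still, a 50 µm square holds around ten lamellae at a typical 5 µm thickness, giving a repeated collagen pattern, and nothing stated suggests damage sufficient to overwhelm it.

Section obliquity changes apparent angles, but both groups share a standardized anatomical plane. A small error in marking the shaft axis shifts all the angles in a section together and leaves their spread intact. Interstitial bone may also predate the exercise, which could make a real difference small, but would not make the measurement wrong or be cured by a second instrument. Finally, thirty squares give one estimate of spread for each sheep, leaving a straightforward comparison of twelve animals with twelve.

I am fairly confident that you can base these reports on the imaging alone, as comparisons of lamellar angle spread in that section plane. You do not need to budget for an additional measurement.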